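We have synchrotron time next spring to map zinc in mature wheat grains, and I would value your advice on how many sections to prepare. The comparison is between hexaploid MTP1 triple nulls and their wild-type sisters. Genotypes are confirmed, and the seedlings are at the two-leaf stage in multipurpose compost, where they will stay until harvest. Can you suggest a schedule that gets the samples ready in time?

Your schedule starts with repotting, because those nulls are unlikely to make any grain to section. Zinc in everyday compost sterilises their male and female organs, and even half as much prevents selfed seed.

This week, wash both genotypes' roots bare and replant in equal parts sand and perlite. Feed thrice weekly to harvest with full nutrients but only 0.005 µM ZnSO₄. This remedy is little tested, so confirm iodine-black pollen before flowering. Decide section numbers once grain is filling, and warn the beamline to expect low zinc, around 15 mg/kg.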